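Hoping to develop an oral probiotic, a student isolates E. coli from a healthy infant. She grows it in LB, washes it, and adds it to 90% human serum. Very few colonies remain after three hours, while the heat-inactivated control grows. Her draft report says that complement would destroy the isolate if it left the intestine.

**1. Is her conclusion justified?**
It is premature. Prior growth conditions can reverse the outcome, so this isolate might multiply in serum after growing in minimal medium.

**2. What should she add?**
She should test M9 glucose cultures alongside LB cultures and report the higher ratio of final to initial colonies. A ratio above one means replication.

**3. What if the media disagree?**
She should colonize germ-free mice and assay washed fecal bacteria without culturing them, since regrowth may erase gut adaptation. Sparse evidence suggests that they will resemble the M9 cells.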